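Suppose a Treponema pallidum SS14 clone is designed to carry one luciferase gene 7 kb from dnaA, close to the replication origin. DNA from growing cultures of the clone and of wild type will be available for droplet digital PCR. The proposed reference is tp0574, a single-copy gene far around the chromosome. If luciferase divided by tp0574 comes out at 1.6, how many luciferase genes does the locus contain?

Start with what droplets count. Targets distribute randomly, so the negative fraction is e^(−λ), giving λ = −ln(negative droplets/total droplets). Digest between any tandem copies, sparing the amplified targets, so that each copy partitions independently.

Let n be the inserts per locus, a the measured abundance of that region, and b the measured abundance of the reference. At equal input, λ_insert/λ_reference = n × a/b. The ratio equals n only when a equals b.

In SS14, with an insert near the origin and tp0574 as reference, a/b is about 1.3 to 1.7. Unfinished chromosome replication is the leading explanation, although undercounting of tp0574 would also fit. A reading of 1.6 therefore cannot establish a duplication.

Using nearby dnaA, provided the vector and its homology arms lack it, brings a/b to within about a fifth of 1. So calculate λ_insert/λ_dnaA, and compare it with native insertion site/dnaA in replicate wild-type cultures harvested the same way. Pursue extra copies if it reproducibly exceeds that range. In either case, test for vector backbone and sequence the locus.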